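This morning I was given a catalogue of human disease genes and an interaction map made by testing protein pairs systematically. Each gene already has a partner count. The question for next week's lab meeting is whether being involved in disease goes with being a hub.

Even a systematic map reflects function: some processes are highly connected, and disease genes are unevenly spread among processes. I therefore need non-disease controls with the same functional mix. Genes hold multiple annotations, so I will start with a random, equally sized set and keep swapping members, accepting only changes that shrink Σ(disease count − control count)² over broad process terms, until it plateaus. I will generate 1,000 such sets independently and present them beside unmatched draws. Only an excess of partners that survives matching points beyond annotated function.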